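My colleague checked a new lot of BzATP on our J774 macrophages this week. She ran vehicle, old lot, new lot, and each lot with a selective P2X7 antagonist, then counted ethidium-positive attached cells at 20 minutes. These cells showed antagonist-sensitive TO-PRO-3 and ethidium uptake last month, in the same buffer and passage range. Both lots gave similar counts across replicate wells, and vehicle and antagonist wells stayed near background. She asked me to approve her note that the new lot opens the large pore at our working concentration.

Most people would simply compare the ethidium-positive fractions between lots, and that is the right analysis here.

Such counts can mislead when a cell type's pore has never been characterized. Ethidium is small, so cells with restricted permeability may take it up while excluding larger dyes. In that setting, a second dye and onset times are needed before claiming the canonical pore. Her macrophages, however, have already admitted TO-PRO-3 in an antagonist-sensitive way under the same conditions. Their large pore is validated, and ethidium is a reasonable readout of it.

The rest of the review is routine. The vehicle wells provide the background for setting a threshold, and counting attached cells avoids nonspecific staining of shedding ones. The antagonist wells tie the response to P2X7, while the old lot provides a direct benchmark.

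I would approve her note as written. She should file the lot numbers, working concentration and replicate percentages with it, and the lab can start using the new bottle.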